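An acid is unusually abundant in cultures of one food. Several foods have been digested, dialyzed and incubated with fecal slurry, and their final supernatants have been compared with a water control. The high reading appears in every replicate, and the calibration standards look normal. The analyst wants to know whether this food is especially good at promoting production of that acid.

A final concentration is whatever was present initially, plus what microbes made, minus what they consumed. Dialyzed foods can still supply acids that a water control lacks, so a high finish can conceal a decline.

Measure each culture's own supernatant from immediately after inoculation. Take final minus initial for every vessel, then subtract the control's change from the food's. If initial samples are missing, estimate them from stored digest, allowing for dilution, medium and inoculum. Without a baseline, report concentrations only and state that production cannot be distinguished from carryover.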